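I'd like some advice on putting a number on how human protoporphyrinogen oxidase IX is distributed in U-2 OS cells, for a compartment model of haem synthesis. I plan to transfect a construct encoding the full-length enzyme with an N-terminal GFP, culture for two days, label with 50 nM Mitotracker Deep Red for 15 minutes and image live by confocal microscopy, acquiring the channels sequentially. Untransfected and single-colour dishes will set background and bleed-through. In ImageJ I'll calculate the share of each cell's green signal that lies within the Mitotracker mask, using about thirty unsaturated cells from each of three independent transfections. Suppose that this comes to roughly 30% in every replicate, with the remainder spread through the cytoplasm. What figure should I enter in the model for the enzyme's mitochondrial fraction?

Protoporphyrinogen oxidase is made on cytosolic ribosomes and imported into mitochondria, where it works on the outer face of the inner membrane. It has no cleaved presequence, but its N-terminal region carries targeting information, supported by signals further into the protein. Import depends on those signals being recognised and on the chain threading through the outer membrane translocase. Your microscope reports where the GFP ends up, which represents the native enzyme only if the tag leaves that process intact.

Here it probably does not. You have put a tightly folded 27 kDa domain directly in front of the targeting region, where it can hinder both recognition and entry. That would push the mitochondrial share down and leave diffuse cytoplasmic fluorescence, just as you describe. Overexpression or free GFP cleaved from the fusion could add to it. Even the 30% need not all be imported, because mitochondria occupy a sizeable part of a confocal section and some cytosolic signal will fall inside the mask. Your controls handle background and bleed-through, but a targeting defect would recur in every replicate.

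So do not enter 30%. If you need a value now, enter approximately 100% mitochondrial, and label it as an assumption based on the enzyme's established location. These images cannot be corrected to give the native fraction.

To measure it, fractionate untransfected U-2 OS cells and blot cell-equivalent amounts for the endogenous enzyme, using inner membrane and cytosolic markers to correct for recovery and contamination. Immunofluorescence with a knockdown-validated antibody would provide an independent check. If you need live imaging, move GFP to the C-terminus, keep expression low, confirm that the fusion is intact and matches the endogenous pattern, and include GFP alone to see how much a non-mitochondrial protein scores within your mask.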